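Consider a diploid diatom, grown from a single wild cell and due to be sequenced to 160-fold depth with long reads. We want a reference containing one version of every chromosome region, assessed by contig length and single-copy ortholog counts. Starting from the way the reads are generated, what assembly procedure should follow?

Reads sample both homologues, so divergent alleles can become separate contigs. Purging deletes extras but rebuilds nothing; rebuilding requires reassembly. Hence, when one purge_dups pass is insufficient, subtract reads aligning uniquely to flagged contigs, reassemble, and iterate until none are flagged. For compact tunicate genomes this clears them and ordinarily improves contiguity early, though re-purging with joining remains an uncompared alternative. Subtraction could also erase real diatom sequence. Therefore take the round, last or otherwise, best balancing contiguity and few duplicated orthologs, provided it preserves completeness, surpasses a re-purged draft, and shows no misjoins or collapses against unfiltered reads.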